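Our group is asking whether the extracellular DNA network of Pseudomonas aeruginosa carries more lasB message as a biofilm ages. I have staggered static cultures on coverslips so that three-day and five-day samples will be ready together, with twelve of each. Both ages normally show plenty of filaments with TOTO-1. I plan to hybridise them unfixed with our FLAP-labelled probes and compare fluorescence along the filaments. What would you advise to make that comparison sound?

Pretreat both ages with the same mild dose of DNase I, chosen in a pilot. The filament DNA blocks access to the RNA it holds, so untreated coverslips could look equally dark however much their lasB content differs.

For the pilot, expose rinsed coverslips of each age to 0, 0.02, 0.05 and 0.1 mg/mL RNase-free enzyme for 30 minutes at 37°C. The buffer is 100 mM Tris, pH 7.5, with 25 mM MgCl2 and added CaCl2. Follow with a nuclease-free water rinse and 15 minutes at 22°C in fresh 40% formamide in 1× SSC. Hybridise overnight at 37°C, wash, and counterstain for 15 minutes with 2 µM TOTO-1.

Settle on the weakest dose that produces distinct labelling while preserving filament continuity at both ages. It will probably be 0.05–0.1 mg/mL, although filaments start to fade and break at the top of that range.

Use one enzyme batch throughout, including for scrambled-probe, FLAP-only and knockout controls. Keep undigested coverslips to document the original architecture. Report your measurement as accessible lasB, since digestion may not uncover all of it.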